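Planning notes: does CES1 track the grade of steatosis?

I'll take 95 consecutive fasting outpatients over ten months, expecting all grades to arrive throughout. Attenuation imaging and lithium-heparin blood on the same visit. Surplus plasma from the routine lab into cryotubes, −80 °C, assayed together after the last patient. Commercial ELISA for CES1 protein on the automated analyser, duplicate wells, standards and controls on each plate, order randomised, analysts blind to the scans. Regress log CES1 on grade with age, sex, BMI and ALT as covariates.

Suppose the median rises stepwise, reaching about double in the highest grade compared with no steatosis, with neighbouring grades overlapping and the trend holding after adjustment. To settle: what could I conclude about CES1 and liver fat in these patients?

The first material to touch the sample is lithium heparin, which could bind proteins or shift antibody binding. Injected heparin releases lipases from vessel walls, but heparin in a tube has no such reservoir to act on, and this ELISA measures protein rather than esterase activity. Every patient gets the same tube type, so a shared bias could alter absolute concentrations but would hardly create a stepwise doubling.

Surplus plasma may wait in the routine laboratory before meeting the cryotube and freezer. Monocytes contain CES1 and could leak some before separation, while adsorption to plastic or slow decay could remove some. To explain the result, these effects would have to be large and track steatosis. Routine handling takes no account of the scan, abundant plasma proteins limit adsorption, and losses over ten months at −80 °C are probably small. Because all grades arrive throughout and assay order is randomised, storage and plate differences should mainly add scatter.

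Liver injury is a more relevant alternative, since CES1 is abundant inside hepatocytes and can escape when they are damaged. A trend that survives adjustment for ALT argues against CES1 merely duplicating that marker. ALT captures injury imperfectly, however, so leakage could still contribute. This affects the explanation of the association without undermining its existence.

The supported conclusion is that plasma CES1 protein rises with ultrasound-graded steatosis in these outpatients, with a median about twice as high in the top grade as in those without steatosis, and that age, sex, BMI and ALT do not account for the trend. The adjusted fold difference can be reported by exponentiating the log-scale estimate. Overlap between neighbouring grades means a single value is unlikely to grade an individual reliably, and the study does not show whether CES1 causes fat accumulation or reflects greater hepatic expression or activity.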